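On a Western blot, a band slightly heavier than predicted is readily taken for a sugar-bearing protein. With proteins that span the membrane repeatedly, however, it may be an aggregate formed during warm detergent extraction.

PCR can likewise supply its own evidence. Unspliced template from the plant gene bZIP60 can yield a faint signal at the spliced position, probably because a double hairpin is miscopied. Each artifact arises in handling and escapes notice because a familiar explanation is waiting.

**Worked case**

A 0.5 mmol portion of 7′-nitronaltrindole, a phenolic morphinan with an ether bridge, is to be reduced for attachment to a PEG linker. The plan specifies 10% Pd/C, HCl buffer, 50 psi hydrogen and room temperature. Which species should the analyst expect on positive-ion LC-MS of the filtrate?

A molecule with several vulnerable groups again faces a vigorous treatment, which may change more than its target. Hydrogenation takes the place of extraction or amplification, and the waiting explanation is over-reduction of the bridge (+2 Da). An analyst searching only for that could overrate the purity and send a second amine into the coupling.

Besides the target at m/z 430.21, these conditions can produce a monochlorinated amine (+34 Da). This is an empirical finding of unknown mechanism and extent, with the phenol ring as the probable site. Look for a separately eluting peak at 464.17, accompanied by 466.17 at one-third the intensity, before assigning byproducts. Remove any such material before coupling, and prevent it by reducing the free base in an acetic acid system.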